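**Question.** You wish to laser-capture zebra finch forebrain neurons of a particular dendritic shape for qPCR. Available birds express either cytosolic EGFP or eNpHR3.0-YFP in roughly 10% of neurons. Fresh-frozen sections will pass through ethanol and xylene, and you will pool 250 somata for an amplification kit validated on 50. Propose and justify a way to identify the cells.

**Model answer.** Scarce RNA is the obvious worry, but the pool comfortably exceeds the kit's requirement.

The real issue is reading a marker after aggressive treatment. Detection often persists because one sturdy portion is enough. Collagen IV, for instance, remains conspicuous in mass spectrometry after collagenase digestion, probably through its resistant ends. Here the persistent portion may be membrane-bound YFP, and dismissing all fluorescence would forfeit a ready guide to shape.

I would use eNpHR3.0-YFP. This multipass fusion reveals somata and dendrites in dehydrated mouse dentate gyrus, probably because it cannot escape damaged cells. Finch tissue needs an unfixed trial, with five minutes of air-drying, 30 seconds each in 75%, 95% and 100% ethanol, and a minute in xylene. Dendrites should be distinguishable at 40×. Soluble EGFP vanishes under that protocol, so I would try it only for somata, embedding fresh and keeping sections frozen until rapid dehydration.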